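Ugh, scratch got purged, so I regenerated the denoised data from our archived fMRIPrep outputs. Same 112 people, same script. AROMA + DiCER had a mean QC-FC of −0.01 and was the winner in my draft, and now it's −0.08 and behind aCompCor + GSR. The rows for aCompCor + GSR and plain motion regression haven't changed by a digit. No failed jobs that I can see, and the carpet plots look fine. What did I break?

Probably nothing. The unchanged rows largely clear your shared inputs and QC-FC code. AROMA's ICA starts randomly, so reruns remove different components, and DiCER amplifies this by estimating its regressors from what's left. That can move mean QC-FC this far even with 112 people. Carpet plots can look clean either way.

Run five participants twice in fresh directories. If the outputs match, compare FSL and Python versions, DiCER's input file, tissue masks and regressor counts against surviving logs, since the purge may have removed a custom mask or environment. If they differ, reusing any archived AROMA mixing matrices and labels and fixing seeds and thread counts gives repeatability, but only of one arbitrary draw.

Then repeat the full branch from the ICA onward about ten times with different recorded seeds, compute QC-FC for each, and report the mean and range. If aCompCor + GSR falls inside that range, say the ranking depends on the run. If −0.08 holds with verified inputs, revise the ranking. Compare median absolute QC-FC too, since opposite signs cancel.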